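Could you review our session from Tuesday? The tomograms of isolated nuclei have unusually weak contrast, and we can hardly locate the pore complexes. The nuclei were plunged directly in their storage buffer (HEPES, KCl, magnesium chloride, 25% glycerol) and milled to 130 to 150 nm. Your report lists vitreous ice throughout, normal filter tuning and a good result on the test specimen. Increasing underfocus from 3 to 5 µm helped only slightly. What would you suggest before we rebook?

The most likely cause is the 25% glycerol in the storage buffer. It enters the nuclei and raises the solvent density towards that of protein, reducing the difference that makes pore complexes visible. Extra underfocus cannot restore that difference, which fits the small gain at 5 µm. Your lamellae are suitably thin, and the ice, filter and test specimen results give no reason to suspect freezing or the microscope. An ice check, however, cannot reveal excess cryoprotectant.

We suggest exchanging the nuclei into the same HEPES, KCl and magnesium chloride buffer without glycerol. Dilute in steps to roughly 12% and then 6%, allowing a few minutes each on ice to limit osmotic shock. Then wash twice in glycerol-free buffer at about 500 g for 5 minutes at 4 °C, resuspending with a wide-bore tip. Keep the magnesium constant, check by phase contrast that the nuclei are intact, and plunge promptly. If stored nuclei tolerate this poorly, use a fresh preparation that has never been in glycerol.

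The glycerol was probably helping vitrification, so also freeze sets with 2.5% and 5% as insurance, and keep the lowest concentration that reliably gives vitreous lamellae. For all sets, avoid clumps and blot well from the back. Should all show crystalline ice, try 10% glycerol, with high pressure freezing as the fallback for large nuclei.

Before a full session, book a short screen of two or three lamellae per condition, including a leftover Tuesday grid if available. Keep the same thickness and dose, and return to 3 to 4 µm underfocus. Clearly better contrast after washing, at matched defocus, would confirm the cause. If the envelope becomes crisp but pores remain scarce, check for isolation damage with a nucleoporin stain such as mAb414.

Tuesday's data may still be useful for locating pores. Try binning to 1.5 to 2 nm per pixel, applying deconvolution or cryoCARE denoising, and following the envelope to where the inner and outer membranes join.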